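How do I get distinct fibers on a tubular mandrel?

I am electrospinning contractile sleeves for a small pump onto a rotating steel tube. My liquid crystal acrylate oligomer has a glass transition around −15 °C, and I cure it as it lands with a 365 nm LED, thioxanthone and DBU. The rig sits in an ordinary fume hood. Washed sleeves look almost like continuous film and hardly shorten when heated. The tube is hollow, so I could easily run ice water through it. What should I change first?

Try a warm mandrel first. Your oligomer stays soft even at ice temperature, so only crosslinking can fix the fibers. Cooling slows their flow but also delays gelation. Warming can improve both definition and alignment, probably because propagation is faster, reactive ends move more freely and oxygen inhibits less.

1. Measure the uncured oligomer's clearing point and stay below it. If it allows, heat the mandrel surface to about 50 °C with an infrared lamp, with the surrounding air near 26 °C. This is the main change.

2. Supply 365 nm light at 0.4 W/cm². Aim for a surface speed near 8 m/s if your mandrel can safely reach it.

3. Begin with 8–16% thioxanthone and 12–20% DBU, both based on oligomer mass.

4. Make the resin spinnable by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) under 0.5. Start around 0.3 g/mL in chloroform, raising branching and concentration for shorter precursors.

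5. Vary precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM). Mn and M are the precursor and tetrathiol molar masses in g/mol, so multiply by 1,000 for mmol/g. Search around 1 mmol/g, because much looser networks lose alignment and much denser ones barely move.

6. Spin matching sleeves with and without heat, and wash them in dichloromethane. Check shape by electron microscopy and alignment by polarized microscopy, as one does not guarantee the other. If either is poor, suspect slow curing first.

7. Confirm with load-free thermal cycling and X-ray scattering. A Hermans factor of roughly 0.5 or more indicates good alignment.

Do keep the unheated control. The evidence is qualitative and from one chemistry, 50 °C is not a proven optimum, and chilling is untested. The lamp may also help by drying the fibers.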